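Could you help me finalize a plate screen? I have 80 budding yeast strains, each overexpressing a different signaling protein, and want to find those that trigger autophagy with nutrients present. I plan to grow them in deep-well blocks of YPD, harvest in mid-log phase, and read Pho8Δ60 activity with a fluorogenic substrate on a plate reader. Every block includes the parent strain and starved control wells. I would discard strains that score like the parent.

Add an arrested block before discarding anything. In wells, just as in flasks, multiplying cells dilute their activated reporter, so a real inducer can disappear into background. Starved wells barely divide and will make your screen look more sensitive than it is. Matching growth rates won't fix this.

1. Grow three independent cultures per strain in log phase, using synthetic complete medium if possible. Adjust to OD600 0.3, sample, and split.
2. Add one volume of fresh 2 M hydroxyurea in medium to nine volumes of culture. Give the duplicate block plain medium and dilute it as needed. Don't substitute rapamycin, which itself induces autophagy.
3. Track OD and harvest at four and eight hours, pooling wells for enough material. Normalize fluorescence to protein.
4. Call hits where activity climbs while the treated parent holds steady. A rising parent means drug stress is confounding the screen.
5. Confirm that hits retain Sch9 Thr737 phosphorylation and need Atg17 but not Atg19.

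The approach has support from just one hyperactive Atg13 allele, so pilot your plate format with such a strain. Arrested cells still enlarge, so the scores are not absolute fluxes.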